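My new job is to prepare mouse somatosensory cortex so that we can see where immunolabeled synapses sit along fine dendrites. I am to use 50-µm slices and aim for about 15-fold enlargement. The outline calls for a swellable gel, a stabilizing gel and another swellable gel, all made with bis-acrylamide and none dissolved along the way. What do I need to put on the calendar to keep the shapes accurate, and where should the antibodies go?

My instinct would be to rinse each gel and pour the next, but that treats the old gel as finished chemistry. Some of its cross-linker has reacted at just one end, and the free vinyl ends can enter a later polymerization. They are attached, so I cannot rinse them away.

The main thing to add is a quench at both transitions, which makes mouse brain expand more faithfully. I am relying on people's working experience here, since the gain has not been quantified. Perhaps radicals use up those ends and keep the networks independent, or perhaps the warm persulfate and washing loosen the gel or leftover tissue. My order of work is the same either way.

First, I will denature the slice in gel one and let it swell about fourfold in water.

Second, I will make up 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water, leaving out monomer. With these as my starting amounts, the gel gets 2.5 hours at 37 °C on a gentle shaker.

Third, I will wash it in water for 30 minutes at 37 °C, then again at room temperature.

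Fourth, I will immunolabel and post-fix. Several labels applied at this point remain usable after the second quench, so this is where the antibodies belong.

Fifth, with the gel expanded in water again, I will cast the stabilizing gel and wash it.

Sixth, I will run the whole quench and both washes again, cast the last swellable gel and expand it for imaging.

Should a monomer soak set too soon, I will check whether I quenched in that well. Leftover initiator would be the likely culprit, and I would try a fresh well first.

I am reserving two 3.5-hour blocks on the warm shaker, one before antibody staining and one before the final monomer soak.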